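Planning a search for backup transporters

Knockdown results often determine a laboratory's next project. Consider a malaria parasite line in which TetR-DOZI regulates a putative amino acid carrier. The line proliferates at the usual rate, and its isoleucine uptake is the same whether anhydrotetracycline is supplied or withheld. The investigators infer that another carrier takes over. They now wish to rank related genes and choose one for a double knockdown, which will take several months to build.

The search presumes that uptake has been preserved, so that must be established first. Anhydrotetracycline does not guarantee normal function in an engineered line, however well it grows, and two equally deficient cultures also give a ratio of one.

Measure initial uptake per cell in the line and its unedited parent, at the same stage and under both treatments. Express each rate as a fraction of the matching parental rate. Values near one make a backup carrier plausible, although residual protein may suffice. Two low values show that uptake was never preserved, and a knockout of the original gene should come first.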